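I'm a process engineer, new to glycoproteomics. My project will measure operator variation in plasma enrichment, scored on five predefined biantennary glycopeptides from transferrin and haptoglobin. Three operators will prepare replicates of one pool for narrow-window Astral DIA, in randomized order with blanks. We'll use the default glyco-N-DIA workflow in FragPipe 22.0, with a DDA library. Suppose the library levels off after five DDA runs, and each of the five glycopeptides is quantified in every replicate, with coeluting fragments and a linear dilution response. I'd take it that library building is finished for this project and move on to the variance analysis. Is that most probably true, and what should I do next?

A plateau in a DDA library does not mean that you have found every glycopeptide in plasma, because DDA keeps selecting the more abundant ions. That would matter for a discovery project. Your score uses five predefined targets, however, and all five are already present, so further entries would add little.

Could the library favor one operator, perhaps whoever prepared the material used to build it? That could bias a comparison of identification counts, but everyone here is measured on the same targets with no missing values. Could the signals be wrong? Related glycoforms share fragments, yet narrow isolation windows and coeluting fragments make serious interference unlikely for biantennary glycopeptides from such abundant proteins. Their abundance raises the possibility of saturation, which would hide variation, but the linear dilution response argues against that across the range tested. Randomization keeps instrument drift from lining up with operator, the blanks reveal carryover, and a single pool removes biological differences.

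That leaves how the runs are put on a common scale. Automatic normalization treats overall signal differences as a nuisance, whereas an operator who recovers less material is part of what you want to measure. This affects which output you analyze and gives no reason to extend the library.

So yes, library building is very probably finished for this project. Freeze the library and processing settings, export the unnormalized quantities for the five targets, and go on to the variance analysis. For each glycopeptide, fit log intensity against operator and report the within-operator CV alongside the differences between operator means, much as you would in a gauge repeatability and reproducibility study.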